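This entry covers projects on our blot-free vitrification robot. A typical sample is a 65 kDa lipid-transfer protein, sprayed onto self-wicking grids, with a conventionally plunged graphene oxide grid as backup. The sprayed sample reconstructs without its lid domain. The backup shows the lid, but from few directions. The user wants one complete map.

A truncated map can conceal intact particles in complementary orientations.

1. Restore all sprayed particles and remove the dominant lidless classes, which obscure rarer ones.
2. Repeat 2D classification with more classes, because 3D sorting may separate them less accurately.
3. Keep detailed, lid-bearing classes, however small. Count their particles, since evidence for this approach is thin.
4. If they add views, merge with intact graphene oxide particles, deduplicate and refine to fill the gaps.
5. Otherwise, test a 30–35° tilt. It sometimes helps small proteins, but comes second because it costs signal.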